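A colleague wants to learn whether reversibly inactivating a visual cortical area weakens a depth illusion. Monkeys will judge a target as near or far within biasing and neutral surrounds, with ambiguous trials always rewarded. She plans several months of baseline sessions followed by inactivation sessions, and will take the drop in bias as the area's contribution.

A choice curve's position reflects both perception and decision criterion. Always rewarding ambiguous trials shifts simulated learners' context-specific criteria, reducing their measured illusion. Monkeys' biases can also dwindle, probably through such learning, and that could pass for an inactivation effect.

She should track baseline biases relative to neutral. If they dwindle, she should first try refitting all surrounds jointly after each trial and placing each reward boundary at its estimated perceptual bias, excluding shared decision bias. This protects constant biases in simulation. Approve the plan with that check and interleaved control sessions.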